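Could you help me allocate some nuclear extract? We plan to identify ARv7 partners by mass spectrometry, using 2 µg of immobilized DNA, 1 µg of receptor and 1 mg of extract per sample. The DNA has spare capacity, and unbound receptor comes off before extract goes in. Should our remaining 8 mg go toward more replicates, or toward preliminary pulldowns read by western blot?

Your whole search rests on one fairly generous setting, with nothing gentler to compare it with. Useful signal often peaks and then falls as competing processes catch up. In furnace analysis of fluorine, heat forms the molecule being measured, but further heat lowers the reading in calcium-rich samples, probably because calcium captures the fluorine.

Receptor input is your temperature dial. If 1 µg is past the peak, real partners could drop below detection in every replicate. Why ARv7 behaves this way is uncertain, although released receptor might carry partners off in the supernatant.

Choose the preliminary pulldowns. Extra ARv7 can reduce coactivator recovery despite spare DNA and removal of unbound protein. Your extract covers a no-factor control and seven doublings from 0.06 to 4 µg, using the final incubation and washes. Take the lowest input giving near-maximal recovery of a known coactivator, and check that a second also recovers well. Titrate separately for any isoform you add later, because its optimum may lie several-fold away.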